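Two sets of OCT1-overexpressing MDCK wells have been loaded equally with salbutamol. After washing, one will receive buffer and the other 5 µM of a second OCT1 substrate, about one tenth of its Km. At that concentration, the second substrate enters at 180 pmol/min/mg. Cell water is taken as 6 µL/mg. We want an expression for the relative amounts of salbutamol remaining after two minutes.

Each measurement is the starting load minus what has escaped. With first-order escape, A(t) = A₀exp(−kt), so equal loading gives

R(t) = A_treated/A_buffer = exp[(k_buffer − k_treated) × t].

It is tempting to raise k_treated slightly, reasoning that about 9% outside occupancy helps the carrier cycle. However, salbutamol leaves from the inner face. The partner could reach 180/6 = 30 µM there within a minute, and its uptake Km does not tell us how it acts on that side. It may lower k_treated substantially, even if it does not inhibit uptake.

Allow for R near two at two minutes. This corresponds to a rate difference of ln(2)/2, or about 0.35 per minute, and requires controls to have lost at least half their load.

Determine R by sampling at zero, 20 seconds, and 2, 5 and 10 minutes, with empty-vector wells in parallel. A jump followed by a plateau calls for another model. Support for doubling is limited and internal blockade remains a hypothesis, so this pair may behave differently.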